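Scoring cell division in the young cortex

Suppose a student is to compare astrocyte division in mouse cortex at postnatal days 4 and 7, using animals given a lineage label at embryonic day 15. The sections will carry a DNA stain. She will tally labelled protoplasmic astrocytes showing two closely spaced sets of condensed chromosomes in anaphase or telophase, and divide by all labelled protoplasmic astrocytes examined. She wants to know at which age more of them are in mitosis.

Closeness misleads when it is the only evidence of division. In this tissue, about a fifth of labelled protoplasmic astrocytes sit in close sister pairs from postnatal day 4 to 21, even while proliferation declines. The student, however, is scoring anaphase and telophase chromosomes, which show that mitosis was under way at fixation. That holds whether or not the cell would later have split. She should count each figure as one mitosis, calculate the fraction for each animal, and compare the two ages as planned.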